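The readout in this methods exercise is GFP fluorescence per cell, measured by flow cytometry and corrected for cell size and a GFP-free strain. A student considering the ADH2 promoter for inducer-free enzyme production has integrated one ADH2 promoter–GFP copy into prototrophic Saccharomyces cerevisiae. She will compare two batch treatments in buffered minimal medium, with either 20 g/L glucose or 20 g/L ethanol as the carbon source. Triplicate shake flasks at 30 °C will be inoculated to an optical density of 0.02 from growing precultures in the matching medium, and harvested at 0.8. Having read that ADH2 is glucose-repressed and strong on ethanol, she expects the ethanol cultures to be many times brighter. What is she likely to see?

The cytometer sees mature GFP in each cell, and after her corrections that is roughly a concentration. It reflects synthesis divided by dilution and degradation, so let's see whether anything could brighten the glucose cells or dim the ethanol ones.

The obvious way to lose the contrast is to run out of glucose. An optical density of 0.8 is perhaps 0.3 to 0.5 g/L of dry cells, and at a fermentative yield near 0.1 g per gram, that costs 3 to 5 g/L. She should have about 15 g/L left, which is firmly repressing. Those cells will make some ethanol, but it won't override the glucose.

Could they have inherited GFP? The preculture is growing in the same medium, and going from 0.02 to 0.8 dilutes any starting protein fortyfold, so little carryover should remain.

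Now for the ethanol flasks. ADH2 needs relief from glucose repression, which lets Snf1 activate Adr1 and Cat8, and growth on ethanol alone provides that. The 20 g/L is about 2.5% by volume, a mild stress for this yeast. The strain is prototrophic, so there are no amino acid supplements providing another carbon source, and the matching preculture means the cells are already adapted. Growth will be slow, perhaps taking a couple of days, but she harvests by density, and making that little biomass uses only around a gram per litre of ethanol.

Could GFP be there without glowing? It needs oxygen to mature and is dimmed by acid. Thin, shaken cultures should be well aerated, and growing cells in buffered medium should hold their cytosol near neutral pH. Slow growth actually gives GFP longer to mature and accumulate. That could contribute a factor of two or three by itself, so the brightness ratio isn't purely a ratio of promoter activities, but it works in the direction she expects.

So she is likely to see ethanol cultures many times brighter, plausibly by tens of times or more, with the glucose cultures close to the GFP-free strain. The exact fold change will be uncertain because its denominator is nearly zero, but the difference should be unmistakable. She should go ahead as planned.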